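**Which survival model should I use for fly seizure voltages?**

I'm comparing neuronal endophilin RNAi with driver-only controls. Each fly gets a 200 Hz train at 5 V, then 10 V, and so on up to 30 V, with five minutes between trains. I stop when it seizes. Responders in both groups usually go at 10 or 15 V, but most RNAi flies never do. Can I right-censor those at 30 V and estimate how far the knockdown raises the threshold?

**Best answer**

Don't fit anything yet. Censoring asserts that those flies needed more than 30 V, yet they might have seized at 20 V had it come first. Weak trains can apparently protect against later ones despite five-minute rests, and more in some genotypes than in others.

Randomize new flies of each genotype between your present ladder and one using only 20, 25, and 30 V. Keep everything else identical, and confirm with single pulses that non-responders still have giant fiber responses. Your main outcome is the fraction seizing, compared between genotypes by Fisher's exact test in each arm.

If the knockdown resists both schedules, lower baseline susceptibility is plausible. If it catches up with controls when started at 20 V, suspect stimulation history, and add a high-start group that waits 15 minutes to check mounting time. A censored model is defensible only if each genotype's fractions agree across arms.

The effect is known from small samples in one lab and isn't universal, which is why you should test your own lines.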